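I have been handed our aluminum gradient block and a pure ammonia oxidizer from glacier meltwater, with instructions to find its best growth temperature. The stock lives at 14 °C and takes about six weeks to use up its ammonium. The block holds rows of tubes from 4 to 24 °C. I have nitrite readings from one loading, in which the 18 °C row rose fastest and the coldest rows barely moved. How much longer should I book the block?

I think I need a year or more. The cold rows may take most of that to give a usable curve, and 18 °C is still only a candidate. These organisms can start fastest at a temperature they cannot sustain. With a 20% inoculum, one loading allows just log2(1/0.2), or about 2.3, doublings.

Would one reloading settle it? No, because the slowing can continue into the third passage. I will carry triplicates at 16, 18 and 20 °C through at least three passages, with 14 °C as my control. Each tube gets transferred within its own row, always at 650 µM nitrite and always as a 20% inoculum into 1 mM ammonium medium.

For every passage I need day-zero nitrite, the exponential slope of ln(nitrite) against time, and final nitrite from the leftover culture. If a row's rate or final nitrite keeps dropping relative to the control, it is out. If I cannot tell, I transfer again. The fastest row that holds steady is my optimum.

The evidence for such declines is thin, so 18 °C may survive the test. If it does, I will keep it.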